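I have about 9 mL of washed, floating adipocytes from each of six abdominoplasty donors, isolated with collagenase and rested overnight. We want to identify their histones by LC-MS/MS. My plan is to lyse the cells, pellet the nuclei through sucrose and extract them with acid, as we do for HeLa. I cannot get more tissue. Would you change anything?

**Best answer:** Yes, skip the nuclear isolation, which can cost you half or more of your adipocyte histones. Drain the cells and immediately Dounce them, five strokes, in 0.33 M H₂SO₄. Try one packed-cell volume, as no ratio is established. Spin at 250 × g for 10 minutes and discard only the oil. Remix pellet and liquid, rotate for 2 hours at 4°C, and spin cold at 100,000 × g for an hour. Precipitate the supernatant with 25% trichloroacetic acid. Expect roughly two-thirds histone, since cytoplasm is scant and most nonbasic proteins are acid-insoluble.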